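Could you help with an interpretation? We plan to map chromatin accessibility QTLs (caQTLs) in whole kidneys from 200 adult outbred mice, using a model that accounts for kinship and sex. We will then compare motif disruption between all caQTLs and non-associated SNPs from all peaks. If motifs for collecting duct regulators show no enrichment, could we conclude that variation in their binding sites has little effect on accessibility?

Many people would first ask about relatedness among the mice, but your model already handles that.

I would hesitate because you are asking about a minority and measuring the whole. A strong local difference looks slight once it is blended with everything unaffected. Fly anatomists meet this when comparing the sexes: markedly male-enlarged brain regions escape notice when measured as portions of larger, conventional compartments.

Collecting duct peaks are your small region, and the kidney's full peak list is the compartment. Other caQTLs and motif matches that do nothing would pull enrichment toward none, so you could dismiss factors that matter. The evidence comes from fly tissue, which makes this a suspicion in kidney.

To check it, take an existing single-cell ATAC atlas of adult mouse kidney and define accessible regions for each cell type. Test disruption separately in each set, confining both caQTLs and control SNPs to it, and correct over all motifs and sets. For a real hit, the caQTLs altering that motif should lie in regions preferentially open in cells expressing the factor. This cannot recover caQTLs that bulk mapping missed, so count those in the collecting duct set, and report a null result as inconclusive if they are few.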